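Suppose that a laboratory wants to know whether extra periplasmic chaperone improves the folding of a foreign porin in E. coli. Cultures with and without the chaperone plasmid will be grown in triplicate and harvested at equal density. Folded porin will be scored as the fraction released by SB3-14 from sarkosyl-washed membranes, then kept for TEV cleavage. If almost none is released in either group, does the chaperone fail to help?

Differences in growth stage come to mind first, but harvesting at equal density largely removes them. The real difficulty is that solubility stands in for folding, and is measured only after another treatment. When preparation itself can suppress a readout, two quite different samples may both score near zero.

In this assay, the sarkosyl wash could hold both groups at that floor. The folded fraction would be underestimated, and a useful chaperone dismissed. Replication would merely reproduce the error.

The conclusion is thus unsupported. Sarkosyl pretreatment can prevent SB3-14 from extracting a recombinant porin that it releases from untreated total membranes. The reason is unknown, and an effect established for one porin needs checking for another.

The laboratory should divide the membranes from each group, pretreat only one portion, and extract both with 1% SB3-14. Equivalent amounts of all supernatants and pellets, including the wash, go on one blot. If the untreated portions release more, the comparison should use direct extraction, with folding confirmed on purified protein by oligomeric state and unheated versus boiled mobility. Because SB3-14 can disable TEV, 5% Elugent should be tried in parallel and cleavage tested in each.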